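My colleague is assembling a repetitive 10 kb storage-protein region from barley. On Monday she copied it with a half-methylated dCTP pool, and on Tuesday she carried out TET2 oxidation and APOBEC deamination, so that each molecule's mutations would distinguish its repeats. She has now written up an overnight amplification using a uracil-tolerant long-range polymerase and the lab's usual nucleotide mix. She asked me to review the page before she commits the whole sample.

Reaching for the usual nucleotide mix is natural once the mutations are in place, but converted DNA this long can then fail to amplify. She could spend her entire sample on an empty lane.

My main correction is to bring Monday's 5-methyl-dCTP back out of the freezer. She should replace half the PCR's dCTP with it, giving 100 µM of each, and keep the other three nucleotides at 200 µM apiece. This can make the difference between failure and a strong full-length band. The analogue goes in opposite G, so the marks distinguishing her repeats stay intact. She must also confirm that her enzyme incorporates it.

Support for this fix is narrow, and it may not carry over to barley or her polymerase. I would therefore use two small aliquots, one supplemented and one as written, and inspect both on a gel at 15, 20, 25 and 30 cycles. If the band is weak, she should adjust the methylated share first and the extension temperature afterward. Cooler extension is not an established substitute.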